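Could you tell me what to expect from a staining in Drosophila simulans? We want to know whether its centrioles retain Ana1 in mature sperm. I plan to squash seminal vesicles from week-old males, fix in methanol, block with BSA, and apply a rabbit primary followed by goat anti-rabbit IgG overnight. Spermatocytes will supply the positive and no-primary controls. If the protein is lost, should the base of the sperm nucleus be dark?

Your background will be measured in one cell type and your answer read in another. A detection reagent can bind something besides its intended target, and if that something appears only as cells mature, younger cells will give no warning.

There is a specific reason to suspect this here. In Drosophila melanogaster, most goat and donkey IgG secondaries label the base of the mature sperm nucleus, at or beside the centriole, with no primary present. Spermatocyte centrioles, where checked, stay blank. The cause is unknown, so I can't say whether simulans behaves alike. If it does, you would see a dot with or without Ana1, and might report retention of a protein that has gone.

That doesn't justify abandoning IgG in your species, but it does justify another slide. Put the secondary alone on mature simulans sperm, with the same dilution, overnight incubation and imaging settings. Include matched nonimmune rabbit IgG on a further slide, since the primary might stick too. If both leave the nuclear base blank, carry on.

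If a dot appears, take whole mammalian IgG out of the staining as far as you can. Try an anti-rabbit alpaca VHH nanobody or chicken IgY secondary. The few such conjugates tested leave this region unlabeled in melanogaster, but accept yours only once it does the same on mature simulans sperm.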